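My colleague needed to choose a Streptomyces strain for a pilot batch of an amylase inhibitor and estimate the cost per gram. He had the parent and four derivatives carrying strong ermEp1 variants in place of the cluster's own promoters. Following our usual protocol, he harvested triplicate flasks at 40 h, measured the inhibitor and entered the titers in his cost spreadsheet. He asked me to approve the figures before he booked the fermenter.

The costing should wait, because that harvest may undervalue the derivatives. Such promoters can postpone production by about half a day and keep it going days longer. This rests on few strains, so check yours. Measure inhibitor and dry biomass in triplicate every 12 h, more often between 12 and 30 h, for at least 96 h and until titers plateau. Then cost each strain at its own harvest time, including the extra fermenter days. Measure promoter timing, strength and operon balance separately, since strength alone cannot identify the cheapest producer.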